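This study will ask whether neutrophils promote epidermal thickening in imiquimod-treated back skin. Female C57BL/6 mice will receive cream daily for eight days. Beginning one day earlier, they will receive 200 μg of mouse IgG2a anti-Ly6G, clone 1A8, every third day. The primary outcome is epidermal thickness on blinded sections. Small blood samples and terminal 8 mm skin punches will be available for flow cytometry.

**Rationale.** Thickness will be interpreted only after we have tested for monocyte gains as well as losses. This antibody format can increase circulating and skin monocytes despite excellent depletion, potentially hiding or creating an effect. Confirming that other cells survive would miss this. The supporting data are few and establish neither a typical increase nor an effect on thickness, so we will measure it here.

**Controls and sampling.** Each depleting antibody will be paired with its own imiquimod-treated isotype arm. We will collect blood at baseline, 24 hours after every dose and just ahead of each subsequent dose. Skin will be taken at necropsy.

**Gating.** Because bound antibody obscures Ly6G, definitions will use other markers within the live CD45+ CD11b+ gate. Neutrophils will be Ly6C-intermediate and Siglec-F-negative, and additionally CD115-negative in blood. Monocytes will be CD115-positive blood cells or Ly6C-high skin cells.

**Estimation.** Counting beads will give cells per microliter and per punch. We will divide depleted-arm counts by control counts and report 95% confidence intervals. Frequencies will not be used, since neutrophil removal alone inflates them.

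**Decision rule.** Before unblinding, we will set a monocyte tolerance range from control variability. Acceptance requires sustained neutrophil loss and monocyte intervals inside that range in both compartments. Imprecise estimates will be inconclusive. If these criteria are met, no further regimen is needed.

If monocytes rise, we will withhold interpretation and repeat with rat 1A8 under the same criteria. It often depletes poorly in this strain and is not guaranteed to spare monocytes. If it fails, we will use genetically neutropenic mice with equivalent checks.

**Interpretation.** Reduced thickening under both regimens will support a neutrophil role. No change under either will count against one only if both substantially lowered skin neutrophils. An effect unique to rat antibody will suggest monocyte compensation. One unique to murinized antibody will be reported as unresolved between deeper depletion and monocytosis.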